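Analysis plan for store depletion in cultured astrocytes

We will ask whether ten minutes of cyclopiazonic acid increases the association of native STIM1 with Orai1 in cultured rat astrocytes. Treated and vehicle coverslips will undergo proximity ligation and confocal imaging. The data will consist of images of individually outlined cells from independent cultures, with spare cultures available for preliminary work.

We will quantify spot number, intensity and mean area (total spot area divided by number) per cell. Number alone could miss a response, because depletion can enlarge these spots in cultured cells without detectably raising their count. That evidence is limited, and counts rise in some laboratories, a difference that remains unexplained. We will therefore first test resting, stimulated and single-antibody controls in three spare cultures. All three measures will be reported, and the one separating stimulation from rest most reproducibly will be designated primary before the main study begins.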